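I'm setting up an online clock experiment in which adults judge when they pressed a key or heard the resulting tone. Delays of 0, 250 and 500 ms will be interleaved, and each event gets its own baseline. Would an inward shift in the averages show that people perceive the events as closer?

It would not, because occasionally reporting the wrong event also pulls averages inward. Plot each person's untrimmed trials and look for a cluster following the other event. For each individual, use AIC to compare binding models with a model in which a fitted fraction of reports comes from the other event's distribution. Expect the latter to suit about one in five best, probably because they muddle the events. It can even win if you pool everybody. Keep the fits separate, and give your results with and without those people.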